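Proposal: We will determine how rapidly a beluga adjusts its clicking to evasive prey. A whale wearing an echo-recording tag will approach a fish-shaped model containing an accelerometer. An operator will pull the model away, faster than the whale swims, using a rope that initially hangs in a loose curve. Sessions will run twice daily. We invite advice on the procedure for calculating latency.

Review: The drive must take up slack before the prey retreats. In such arrangements, motion at the sensor can precede any signal at the receiver, exaggerating response times. For porpoises chasing spheres, tightening and rotation probably pass unnoticed and can add about 100 ms. I suspect an overestimate here too, although a turning fish shape or a thick rope may itself give the whale warning.

Please specify that time zero will come from the whale's echogram, at the vertex of the V where target range begins to increase, with the accelerometer providing pull strength. Measure the gap between acceleration onset and that vertex, and examine the echoes within it. If their strength and slope hold steady, the vertex stands. If they change, it may understate latency, so also report the value measured from the earliest echo change.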